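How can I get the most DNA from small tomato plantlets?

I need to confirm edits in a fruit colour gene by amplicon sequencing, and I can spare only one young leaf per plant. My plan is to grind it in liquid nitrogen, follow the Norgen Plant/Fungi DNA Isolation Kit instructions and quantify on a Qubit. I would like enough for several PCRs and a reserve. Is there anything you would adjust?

Leave the tubes on the bench for lysis, at about 25°C for 10 minutes, instead of putting them at 65°C. Do everything else as usual. With that kit, you should recover roughly 50% more DNA from young tomato leaves, with no extra degradation showing on a gel. The same goes for melon and watermelon, while squash gives around threefold. Heating sounds as if it ought to release more DNA, but in these crops less ends up in the eluate.

Is it sure to work? For your tissue and kit, the gain is known, although its exact size will vary between preps and more DNA doesn't guarantee a good PCR. There is no such assurance for old leaves, other crops or other CTAB kits, where you should first compare both temperatures on equal halves of six to ten powders. For grasses or Qiagen DNeasy, stay with heat.

You have young tomato leaves and the Norgen kit, so lyse at room temperature.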